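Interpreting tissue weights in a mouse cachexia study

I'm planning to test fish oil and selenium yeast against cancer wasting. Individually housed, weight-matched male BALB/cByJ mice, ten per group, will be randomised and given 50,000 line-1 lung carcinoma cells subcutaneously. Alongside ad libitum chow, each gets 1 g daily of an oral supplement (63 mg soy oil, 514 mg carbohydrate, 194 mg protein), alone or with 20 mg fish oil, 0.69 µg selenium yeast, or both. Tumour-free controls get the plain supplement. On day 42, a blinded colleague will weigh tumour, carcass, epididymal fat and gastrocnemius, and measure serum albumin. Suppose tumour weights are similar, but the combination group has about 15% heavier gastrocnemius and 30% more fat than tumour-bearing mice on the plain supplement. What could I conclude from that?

If this study misled you despite good randomisation, blinding and matched tumour weights, the likeliest unseen step would be how much the mice ate. Chow is unrestricted, and terminal weights cannot show intake. A sustained difference of roughly 10% could plausibly produce tissue differences of this size. However, the groups receive the same base supplement, so an intake difference caused by the additives would itself be a treatment effect. Anorexia is part of cachexia, and relieving it would still count as protection. It would undermine only a claim that the additives act directly on muscle or fat, independently of feeding.

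The oil's own energy is another possibility. Twenty milligrams supplies about 0.18 kcal daily, against roughly 3.4 kcal from the supplement and 12 to 15 kcal in total. That extra 1 to 2% could contribute some fat over six weeks if entirely uncompensated, but mice adjust their chow intake, and it is an unlikely explanation for 15% more muscle. Your fish-oil-only group also receives the same extra energy.

Provided that the plain-supplement tumour group has lost tissue relative to the tumour-free controls, you could conclude that the combination lessens muscle and fat wasting in this model without measurably reducing tumour mass. The tumour-free values will tell you how complete that protection is. Whether both ingredients are needed depends on the single-additive groups, and synergy would require an interaction in the factorial comparison. The mechanism would remain open between better appetite and altered metabolism. Since the mice are housed individually, recording chow and supplement consumption is easy, and pair-feeding would be the follow-up if intake differs.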